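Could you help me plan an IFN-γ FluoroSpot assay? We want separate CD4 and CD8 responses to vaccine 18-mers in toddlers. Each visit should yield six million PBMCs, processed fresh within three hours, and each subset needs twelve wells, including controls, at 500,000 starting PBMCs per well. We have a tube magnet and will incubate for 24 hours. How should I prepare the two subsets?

Most people would worry about cells deteriorating in storage, but yours will be fresh. What concerns me is that two measurements must come from one small sample. Preparing each by throwing away the other's cells wastes half of both populations. Depleting CD4 from one half and CD8 from the other would leave you six wells per subset.

In enzymatic ELISPOT, that loss is avoidable. CD8 cells still on their beads give roughly the counts of CD4-depleted PBMCs, with no presenting cells added. I suspect this carries over, but beads might affect fluorescent imaging, so compare those two preparations in known adult responders, including unstimulated wells.

If they agree, rock each whole sample with five to ten anti-CD8 Dynabeads per expected CD8 cell for 20 minutes at 4°C. Resuspend the washed bound cells and the unbound cells in 1.2 ml each, and plate 100 µl per well. Start at 3.3 µg/ml per peptide for CD8 and 0.33 µg/ml for CD4. Keep CD4 cells off beads and at the lower dose, because limited evidence suggests that either departure cuts their counts about threefold.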